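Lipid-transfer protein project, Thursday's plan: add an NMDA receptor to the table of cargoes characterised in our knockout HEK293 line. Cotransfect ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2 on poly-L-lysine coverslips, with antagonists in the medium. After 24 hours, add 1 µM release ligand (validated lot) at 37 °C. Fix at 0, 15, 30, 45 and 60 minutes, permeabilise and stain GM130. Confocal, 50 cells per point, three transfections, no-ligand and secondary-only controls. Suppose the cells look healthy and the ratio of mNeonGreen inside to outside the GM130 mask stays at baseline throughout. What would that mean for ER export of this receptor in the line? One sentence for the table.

It is tempting to write that export is blocked, but what I would have measured is a lack of Golgi enrichment over one hour. Could release simply have failed? The ligand lot is validated and the temperature is permissive, so that is low on my list. Excitotoxicity is also unlikely with antagonists present and healthy cells, and fifty cells across three transfections should reveal a substantial wave.

Assembly deserves more thought. GluN1-1a carries an ER retention signal and needs GluN2A to leave, so dissolving the ARIAD aggregates only makes it available for export. The excess GluN2A plasmid favours coexpression, but tetramers may still form slowly or from a small fraction of the tagged subunit. A trickle passing through the Golgi against a bright ER pool could leave my ratio flat even in normal cells.

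Then there is the route. NMDA receptors can bypass the somatic Golgi in neurons, although that involves scaffolds and dendritic compartments I have little reason to expect here. I think conventional transit is more likely in HEK293, but a GM130 mask cannot exclude an alternative, and it never reports whether receptor reached the surface.

What survives is that nothing in Thursday's plan shows this receptor producing a detectable Golgi wave when the lipid-transfer protein is present. The no-ligand and secondary-only controls are both negatives, and other cargoes in the table do not share its assembly requirements. A real export defect is plausible, but it would look identical to an assay that missed slow traffic. I am quite sure the flat trace alone cannot distinguish them, so I will run parental HEK293 alongside with the same DNA mix, and attribute a defect to the knockout only if the parental ratio rises.

For the result as supposed, the entry will read: “No Golgi enrichment of GluN1-1a coexpressed with GluN2A was detected within 60 minutes of ligand addition, leaving ER export undetermined in this line because slow or low-level export could give the same result.”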